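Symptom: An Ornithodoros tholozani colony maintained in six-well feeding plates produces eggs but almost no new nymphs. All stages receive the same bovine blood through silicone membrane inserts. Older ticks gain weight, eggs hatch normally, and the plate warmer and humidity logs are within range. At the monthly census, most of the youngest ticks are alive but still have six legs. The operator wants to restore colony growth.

Likely cause: The larvae have not fed. They seem too small to attach to artificial membranes, so inserts that serve older ticks can halt the colony at its first meal. Look for flat, unfed bodies under a stereomicroscope.

Remedy: Take the larvae off the inserts and submerge them in blood overnight.

1. Select larvae that hatched 14–32 days ago.
2. Add five to 100 µL of heparinized bovine blood in a 1.5 mL conical tube. Use blood up to a week old that has tested PCR-negative for Borrelia.
3. Incubate overnight in a water bath at 35°C.
4. Remove the blood, give three phosphate-buffered saline washes, and dry on tissue.
5. Keep engorged larvae individually in ventilated tubes, in the dark at 25°C and 80% relative humidity. Retry unfed larvae a week later.

Verification: Count deaths and engorgement among all larvae treated, and moults among those that fed. Immersion time has not been optimized, so record it and keep batches small until nymphs appear. Older stages should stay on membranes.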